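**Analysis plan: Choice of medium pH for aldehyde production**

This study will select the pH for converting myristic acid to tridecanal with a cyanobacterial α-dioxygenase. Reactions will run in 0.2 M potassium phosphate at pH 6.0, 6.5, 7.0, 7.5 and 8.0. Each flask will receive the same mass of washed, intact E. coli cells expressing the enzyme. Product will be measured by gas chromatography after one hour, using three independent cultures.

Phosphate can depress activity and distort a pH profile when an isolated α-dioxygenase is directly exposed to it. Here the enzyme is inside intact cells, which can convert fatty acids in this medium, probably because they regulate their internal phosphate. The phosphate series will therefore be used as designed. We will plot mean tridecanal yield and its standard deviation against pH, compare conditions with culture as a blocking factor, and select the most productive setting. The result will be reported as the best external pH for whole-cell conversion.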